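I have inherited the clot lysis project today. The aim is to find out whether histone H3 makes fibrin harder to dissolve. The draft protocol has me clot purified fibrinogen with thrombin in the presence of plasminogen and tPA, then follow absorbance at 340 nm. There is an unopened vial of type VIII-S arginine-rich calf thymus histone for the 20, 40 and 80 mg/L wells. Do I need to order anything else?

I need recombinant H3, because this vial cannot answer that question. "Arginine-rich" describes H4 too, and by tryptic LC-MS/MS the preparation is largely H4 and H2 variants, with H3 a minor ingredient. Any delay in lysis could come from those proteins.

I'll keep the vial for a separate arm, dosed by mass and labeled mixed core histones with its lot number. Since variation between lots is unknown, I'll submit some for LC-MS/MS and cross-check by quantitative immunoblot. My absorbance curves cannot confirm identity, as this fraction's effects on turbidity are inconsistent.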